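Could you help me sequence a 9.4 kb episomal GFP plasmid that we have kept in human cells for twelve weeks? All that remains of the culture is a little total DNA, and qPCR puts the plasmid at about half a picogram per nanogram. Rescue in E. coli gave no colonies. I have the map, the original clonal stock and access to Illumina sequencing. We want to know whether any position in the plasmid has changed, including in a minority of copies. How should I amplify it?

Use PrimeSTAR GXL with two closely spaced primers that face each other. Back-to-back outward primers would replace about 50 bases with oligo sequence, hiding any changes there.

You might expect an inward pair's short product to swamp the reaction. With GXL, you also get a product that passes the reverse site, circles the plasmid and ends at the reverse site on its second visit. It amplifies nearly as well as an outward product and contains an internal copy of both primer sites.

1. Choose nonoverlapping sites in unique sequence, with the 5′ ends about 130 bp apart and roughly 85 bp between the 3′ ends.
2. For each 10 µL, combine GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM of each primer and 1 to 2 ng of your DNA. Amplify the clonal stock separately, and include an outward pair as a control.
3. Heat at 98°C for 30 seconds. Run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.
4. On 0.7% agarose, expect bands at 130 bp and about 9.53 kb. Purify the upper one. If it is faint, titrate the template and extend for longer.
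5. Sequence, assemble de novo and merge the duplicated ends. Trim terminal primer sequence. Call each primer site from reads extending past that primer's 5′ end, because those come from the internal copy.
6. Map the reads back, and inspect abrupt depth changes outside the overlap for deletions. Set your variant threshold from the clonal stock. A 0.5% cutoff is reasonable if its errors stay below 0.3% using bases above Q30.

Recovery of variants under the primers follows from the geometry but has not been tested directly. The short product might also carry oligo sequence into internal copies, so confirm mixed calls there with a separate flanking PCR. Finally, the long band does not prove that the plasmid stayed circular, since tandem integrated copies also give it.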